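Equal ultraviolet readings from boiled mutant and normal spores look, at a glance, like equal stores of dipicolinic acid. Actually the mutant may have almost none, with unidentified material supplying the absorbance. I note the general point: a missing target can be concealed by anything else that registers in its channel.

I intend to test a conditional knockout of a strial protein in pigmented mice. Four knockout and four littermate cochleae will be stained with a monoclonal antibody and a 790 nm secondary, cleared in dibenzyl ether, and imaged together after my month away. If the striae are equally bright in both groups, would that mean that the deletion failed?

I would be inferring presence from brightness without knowing what target-free tissue gives after the same wait. The knockout is my mutant spore, and its stria could supply the substitute signal. I might abandon a perfectly good mouse line.

Equal brightness would settle nothing. Given more than one to two weeks in dibenzyl ether, the stria produces nonspecific fluorescence at 647 and especially 790 nm, enough to overwhelm genuine labelling. Its origin is unknown. Unlike the spore background, it can be avoided by timing. I will stain and clear after returning, keep the tubes off the rocker, and image within a week of clearing. Only knockout signal above a matched control without primary antibody will make me question the deletion.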